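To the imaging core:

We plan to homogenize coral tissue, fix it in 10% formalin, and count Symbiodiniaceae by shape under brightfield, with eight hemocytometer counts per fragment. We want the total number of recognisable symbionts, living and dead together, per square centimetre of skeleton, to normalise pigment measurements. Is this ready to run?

Reply:

Judging processed cells by appearance can mean overlooking a signal that survived the processing. That happens with these algae: after 10% formalin, cells fixed alive reportedly still exclude trypan blue while previously dead ones stain, so a viability estimate based on shape wastes information and probably runs high.

For that to matter, though, your answer would have to depend on which cells were alive. You want both kinds added together, and sorting them by colour would leave the sum unchanged.

Go ahead as written. Count round cells of about 6–12 µm with a visible pyrenoid or accumulation body, correct for the fixative dilution, multiply by the homogenate volume, and divide by skeletal area.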